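Seeing gut bacterial numbers rebound, you might declare a faecal transfer into antibiotic-treated mice complete. Yet numbers recover within days even without a transfer, whereas a tube-fed donor community needs about a week to establish. An experiment timed by the total starts too early.

A milestone reached along the way cannot tell you when, or whether, a process finishes.

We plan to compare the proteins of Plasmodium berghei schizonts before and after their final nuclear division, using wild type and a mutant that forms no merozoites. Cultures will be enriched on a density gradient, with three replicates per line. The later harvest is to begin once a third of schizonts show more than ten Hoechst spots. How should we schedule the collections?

This schedule also lets an earlier event announce a later one, so it risks collecting unfinished material. The match is in the logic, as the biology differs.

| Part | Mice | Parasites |
|---|---|---|
| Convenient sign | Bacterial total | DNA spots |
| Required state | Donor community | Divided nuclei |
| Still needed | Donor species establish | Envelope divides |

Plasmodium segregates chromosomes inside an intact envelope. In an unsegmented mutant, Hoechst spots may therefore be chromosome sets within undivided nuclei, and the "after" sample could contain cells that never complete division.

Run a pilot before fixing harvest times. Make Giemsa smears every two hours until after controls mature, recording nuclei and merozoites separately. At a late point, also count Hoechst foci, scoring 100 schizonts per stain and line. Compare mutant with control within each stain. If foci exceed ten while Giemsa nuclei stay few, the mutant may have no "after" stage to collect. Since Giemsa can merge crowded nuclei, image the envelope before labelling any mutant harvest as post-division.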